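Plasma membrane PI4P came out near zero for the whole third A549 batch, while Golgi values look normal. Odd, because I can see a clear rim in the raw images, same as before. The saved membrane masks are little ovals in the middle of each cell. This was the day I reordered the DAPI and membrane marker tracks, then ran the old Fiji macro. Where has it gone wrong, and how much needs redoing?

The macro is almost certainly making its membrane masks from DAPI. It will be selecting channels by number, so reordering the tracks handed it the nuclei, which are your little ovals. There is almost no PI4P signal there, hence the near-zero values. You should only need to rerun the analysis for batch three, with no new staining or imaging.

To confirm, overlay a saved mask on its DAPI image, then compare the channel order in raw files from batches two and three. The Bio-Formats metadata will show which is which. Then work through the following:

- Copy the macro and correct the DAPI and membrane assignments. Look for "C1-" style window names after Split Channels, Stack.setChannel calls, and channel numbers in Duplicate commands.
- If the macro is awkward to edit, use Image > Color > Arrange Channels to restore the old order on copies of the images, and run it unchanged. Use only one of these fixes, or you will swap the channels back.
- Rerun the whole batch from the raw data into a new folder, with the same thresholding and background rules, so no old masks get reused.
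- Regenerate the Golgi values too. They are probably right, since the PI4P and Golgi channels apparently stayed put, but any step using nuclei or cell outlines could have changed which cells or pixels were counted.
- Check overlays on about ten cells across conditions, then update any ratios, normalisations and pooled statistics that included this batch.

If the new masks follow the rim but values remain low, check that the measurement uses the PI4P channel and that the background region lies outside the cells.

The first two batches can stand, but check anything acquired since, because the new track order may have been saved or reused. To prevent a repeat, define the channel numbers once at the top of the macro and have it save a mask overlay for every image.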